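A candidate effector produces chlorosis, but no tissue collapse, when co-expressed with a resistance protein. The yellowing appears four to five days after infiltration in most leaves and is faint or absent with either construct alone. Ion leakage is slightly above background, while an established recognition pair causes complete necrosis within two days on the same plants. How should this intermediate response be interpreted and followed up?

This is most likely weak recognition, since it depends on both partners and immune responses can stop short of cell death. Additive stress from overexpressing two proteins is the main alternative, so for now it should be reported as receptor-dependent chlorosis.

The most informative experiment compares these treatments on the same leaves:

- Pair the effector with an inactive receptor, such as a P-loop mutant for an NLR. Yellowing should disappear if it requires signalling, provided the mutant accumulates.
- Pair the receptor with an unrelated effector or, better, an allele from a virulent isolate. Equal yellowing suggests stress or mild autoactivity.
- Titrate the effector strain at OD600 0.1, 0.3 and 0.6, keeping total density constant with an empty vector strain. A response at doses where controls stay green supports specificity.

Score at least a dozen leaves blind across three experiments, rotating patch positions. Blot both proteins at two days, because poor accumulation may be fixed by moving a tag or adding P19. Defence marker expression and autofluorescence under UV can reveal responses too weak for ion leakage, and keeping plants near 22°C helps because many receptors are heat sensitive.

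For a fungal effector and an intracellular receptor, also check where the construct starts. Deleting the predicted signal peptide may remove residues needed for stability or recognition, especially if predictors disagree or it exceeds about 30 residues. Keeping it can also prevent recognition, so compare full-length and predicted mature forms in the same vector. For a doubtful boundary, add shorter deletions, such as 20 and 26 residues.

If the response is specific but stays weak, test the effector in resistant and susceptible host lines, where any missing partners are present. Weak chlorosis in a transient assay can still correspond to effective resistance.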